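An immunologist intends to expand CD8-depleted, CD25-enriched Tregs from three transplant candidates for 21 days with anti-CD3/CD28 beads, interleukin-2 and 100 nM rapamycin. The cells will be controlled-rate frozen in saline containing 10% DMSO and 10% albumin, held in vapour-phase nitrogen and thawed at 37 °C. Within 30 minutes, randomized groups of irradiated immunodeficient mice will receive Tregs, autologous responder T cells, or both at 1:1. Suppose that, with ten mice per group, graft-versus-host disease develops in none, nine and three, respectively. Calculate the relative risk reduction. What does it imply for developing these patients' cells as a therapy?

These Tregs are injected straight after thawing, which can reduce viability and suppressive function. However, such damage would tend to weaken protection, and protection is seen anyway. A banked therapy would also be given after thawing, so these mice test the relevant product, and equivalence to fresh cells is not needed for the conclusion.

Disease risk falls from 90% with responders alone to 30% with added Tregs. **The relative risk reduction is (0.90 − 0.30)/0.90, or about 67%**, and the absolute reduction is 60 percentage points. A two-sided Fisher's exact test gives p of about 0.02, although ten mice per group leaves the size of the benefit imprecise.

The expanded, cryopreserved cells therefore suppress autologous T cells in vivo, and caused no graft-versus-host disease on their own in ten mice. This is preclinical support for continuing development of a frozen product from these patients, through clinical-grade manufacture and towards a dose-finding safety trial.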